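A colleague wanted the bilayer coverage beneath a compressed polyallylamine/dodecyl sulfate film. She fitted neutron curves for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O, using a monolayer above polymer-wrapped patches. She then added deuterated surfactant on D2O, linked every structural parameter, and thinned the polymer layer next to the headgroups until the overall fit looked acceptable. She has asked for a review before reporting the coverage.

Undo the thinning and first test whether coverage differs between contrasts. Patches evident in two isotopic compositions can be undetectable with deuterated surfactant on D2O, which mainly senses their polymer. Keep the monolayer, its bound polymer and all thicknesses shared. Let the volume fractions of the bilayer and its underlying polymer vary by contrast, down to zero, and accept this only if it clearly improves on full sharing. Zero means no extended structures resolved. The effect is unestablished for this mixture, so check each composition with repeat films and ellipsometry.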